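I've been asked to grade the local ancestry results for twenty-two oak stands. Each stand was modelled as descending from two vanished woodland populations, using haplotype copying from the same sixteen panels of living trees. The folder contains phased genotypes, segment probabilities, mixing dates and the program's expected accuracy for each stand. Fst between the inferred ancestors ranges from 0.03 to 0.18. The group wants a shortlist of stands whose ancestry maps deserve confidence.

The natural first move is to shortlist the stands nearest 0.18. But ancestral divergence can bear almost no relation to expected accuracy in real populations. The living panels must lean towards one ancestor or the other for copying to separate them, so I'll measure that.

First I'll pool segments by likeliest ancestor, leaving out stands with virtually nothing in the smaller pool. For each panel, I'll calculate its Fst to the two ancestors and call the values A and B. That needs Weir–Cockerham estimates with local sample counts, with numerators and denominators each summed over sites. Then Rst is the mean of (A − B)² / (0.5 × (A + B)) over all sixteen panels.

I'll favour stands where both Rst and expected accuracy rank well, remembering that Rst is only a modest guide without an agreed cutoff. Confident output with very low Rst deserves suspicion. For those stands, I'll see whether one panel is closest to both ancestors and seek an independent date. Simulations that withhold the real sources will help me judge how inflated the accuracy figures are.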